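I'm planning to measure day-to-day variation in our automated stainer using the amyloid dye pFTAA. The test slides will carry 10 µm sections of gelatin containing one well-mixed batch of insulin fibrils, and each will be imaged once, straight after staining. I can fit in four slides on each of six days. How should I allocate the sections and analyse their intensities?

Cumulative bleaching would be the obvious concern, but each slide is imaged only once. Using a single dye as a yardstick can also mislead when specimens contain different forms of its target, since some may go unrecognised. With prion protein, pFTAA stains A117V plaques but can skip F198S cerebellar cores in favour of a fringe that is probably amyloid-β.

For that to distort a comparison, the forms must differ between specimens. All your slides carry the same fibril mixture, so any selectivity applies equally throughout.

Go ahead with pFTAA alone. Assign sections to days at random, hold exposure constant, and take one background-subtracted mean per slide. Fit day as a random effect, and report within-day and between-day coefficients of variation.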